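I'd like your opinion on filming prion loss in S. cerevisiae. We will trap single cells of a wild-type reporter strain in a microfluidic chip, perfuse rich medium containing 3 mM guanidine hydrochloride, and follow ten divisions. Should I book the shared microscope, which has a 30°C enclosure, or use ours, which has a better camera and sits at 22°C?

Both options count on an inhibitor doing only its usual job, yet side effects can take over when conditions shift. BES, used to suppress methane-making microbes, sometimes increases methane in oxygenated lake water, possibly by way of photosynthetic bacteria. For you, a side effect on division would stall curing, making the prion seem stubborn or Hsp104 seem necessary for growth.

On plates, 3 mM guanidine is almost harmless at 30°C but can halt wild type near 22°C, particularly when cells are dilute. I would suspect the same in a chip, so book the heated microscope. If you must use yours, first measure division at 0, 0.5, 1, 2 and 3 mM with your actual loading density, then check that a tolerated dose still cures.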